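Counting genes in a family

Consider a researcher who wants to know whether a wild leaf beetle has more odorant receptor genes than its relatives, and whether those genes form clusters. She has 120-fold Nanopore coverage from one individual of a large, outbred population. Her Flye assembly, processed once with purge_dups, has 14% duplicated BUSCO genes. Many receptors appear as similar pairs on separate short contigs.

Both questions depend on first repairing the assembly. Divergent alleles assembled separately inflate gene counts, and the forks they create break clusters apart. Further purging may delete copies, but it cannot reconstruct the interrupted sequence.

The researcher should instead let the flagged haplotigs identify reads to withhold. She aligns her reads with LAST and last-split to the assembly with its haplotigs still present, sets aside those assigned to haplotigs, and gives all the others to a new Flye run. She repeats this until purge_dups detects no haplotigs, revising the depth cutoffs each time because filtering roughly halves local coverage.

She then selects and polishes the round that best balances contig N50 against BUSCO duplication without appreciable loss of completeness. This may be an intermediate round. As the procedure rests on limited experience in tunicates, she also measures it against her once-purged draft.

Only then does she count receptors, checking them with the original reads. True separate copies should generally each show full depth, whereas autosomal pairs at half depth suggest remaining alleles. The resulting clusters may be mosaics of both haplotypes.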